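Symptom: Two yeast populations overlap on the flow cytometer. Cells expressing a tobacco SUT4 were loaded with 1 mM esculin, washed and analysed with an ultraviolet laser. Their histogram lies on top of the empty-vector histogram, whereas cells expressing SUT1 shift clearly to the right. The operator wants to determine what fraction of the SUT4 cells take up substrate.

Most people first raise the detector gain, but that amplifies background too. At 1 mM, a functional low-affinity transporter may import too little to shift the histogram at all. Reload both SUT4 and empty-vector cells with 8 mM dissolved esculin at pH 5 for 60 minutes at 30 °C. Before setting gates, confirm that including 20 mM sucrose reduces any shift more than glucose or sorbitol does. Success differs among labs, so verify the loading concentration with your own 1 to 8 mM series. If overlap persists, assess activity with radiolabelled sucrose.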